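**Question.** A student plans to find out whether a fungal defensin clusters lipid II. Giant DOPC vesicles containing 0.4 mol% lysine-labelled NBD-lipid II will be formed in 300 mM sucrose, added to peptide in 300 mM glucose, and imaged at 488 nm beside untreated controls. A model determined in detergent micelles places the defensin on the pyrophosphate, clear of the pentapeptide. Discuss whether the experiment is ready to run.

**Model answer.** Osmotic damage is the usual concern with giant vesicles, but the matched sugar concentrations dispose of it.

More serious is the reliance on a single altered form of the target. Appending anything to a molecule may remove interactions or supply new ones. In yeast, for example, a short tag can, by an unknown mechanism, let a protein rescue a defect that its natural form cannot.

The appendage here is NBD on the pentapeptide, and the known error runs towards lost activity. The student could see no patches and wrongly reject clustering. The model offers little protection, because micelles can misrepresent the contacts made in membranes.

The plan needs changing. Lysine labelling can wholly mask clustering by a defensin that engages the stem, probably because the dye impedes binding or assembly. Lacking membrane data that exclude stem contact, the student should use 0.4 mol% lipid II labelled at the distal end of its tail. Assembly should then be confirmed by atomic force microscopy on bilayers containing 1 mol% unlabelled lipid II, with lipid II-free bilayers as controls.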